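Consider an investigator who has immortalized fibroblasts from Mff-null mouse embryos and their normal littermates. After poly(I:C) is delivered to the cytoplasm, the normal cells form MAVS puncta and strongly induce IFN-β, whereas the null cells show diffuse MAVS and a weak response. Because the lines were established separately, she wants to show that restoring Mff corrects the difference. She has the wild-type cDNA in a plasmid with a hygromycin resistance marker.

Although the marker invites her to select a line, she should use the plasmid transiently. Wild-type Mff maintained by selection can become overphosphorylated at serine 146, through which AMPK inhibits its antiviral activity. Fission returns while IFN-β stays low, and the investigator wrongly blames a difference between the lines.

The procedure is to lipofect about 1.25 µg of plasmid per well of a six-well plate, matching controls with empty vector. After roughly 24 hours in ample medium, the cells are transfected with 1 µg/mL low-molecular-weight poly(I:C) or left unstimulated. RNA is collected eight hours later.

A parallel lysate provides the essential validation, which is a phosphorylated-to-total Mff ratio comparable to that of normal cells. Two mutants illustrate why abundance and morphology cannot replace it. S146D mimics phosphorylation and restores fission without cytokine induction. S146A blocks phosphorylation and restores cytokines with little visible fission, making it the choice for stable lines when AMPK regulation is not under study.

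Support for this advice is limited, and low-copy viral, inducible and knock-in systems remain untested. The same ratio should be checked in each.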